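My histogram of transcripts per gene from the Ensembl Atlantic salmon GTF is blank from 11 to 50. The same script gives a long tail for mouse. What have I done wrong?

Probably nothing. Ensembl's salmon annotation (release 112) stops at ten transcripts per gene. Mouse has decades of manual curation behind its long tail, whereas salmon is annotated automatically, and the hard stop suggests a limit on the isoforms retained, though that is unconfirmed.

To check, count transcript rows per gene_id outside your script, or export both IDs from BioMart for the same release, and look at the highest counts.

- If none falls between 11 and 50, your plot is right.
- If a few do, their bars are probably too short to see, so use a log y-axis.
- If many do, check your filtering and bins, and group by gene_id, since many salmon genes lack names.

NCBI's RefSeq salmon annotation makes a useful second opinion: do the genes at ten have more there? For the figure, use a shared "10 or more" bin, and avoid reading the difference as less splicing in salmon. If you calculate means, exclude that bin from both species and report the fraction removed. Those means describe only genes below ten.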